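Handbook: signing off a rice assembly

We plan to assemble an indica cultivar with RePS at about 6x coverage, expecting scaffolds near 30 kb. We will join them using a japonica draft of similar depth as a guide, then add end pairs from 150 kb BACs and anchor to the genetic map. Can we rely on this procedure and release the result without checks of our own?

The procedure works for these subspecies at this depth, but check your build before release.

1. Keep the planned sequence. Direct BAC linking at this scaffold size can nearly double the span even with dense ends, probably because skipped neighbors form interleaved chains.
2. Join scaffolds that unique anchors place consecutively on japonica, requiring at least two pieces of evidence per link. Even a fragmented draft can supply these intermediate links.
3. Take order, orientation and approximate gaps, but never bases, so that the sequence remains your cultivar's. Omit borrowed gaps from genome size estimates, since they describe japonica.
4. Add the BAC pairs and anchor. Expect the complete procedure to give megabase super-scaffolds, with about a tenth of the assembled sequence unmapped and very few genes in that portion.
5. Compare total span, gaps included, with an independent genome size, because this exposes inflation.
6. Compare marker order within super-scaffolds with the map. This tests long-range order, although it cannot verify local joins, and borrowed order may conceal real rearrangements.

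Release the build when span and marker order agree, identifying the joins that came from japonica.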